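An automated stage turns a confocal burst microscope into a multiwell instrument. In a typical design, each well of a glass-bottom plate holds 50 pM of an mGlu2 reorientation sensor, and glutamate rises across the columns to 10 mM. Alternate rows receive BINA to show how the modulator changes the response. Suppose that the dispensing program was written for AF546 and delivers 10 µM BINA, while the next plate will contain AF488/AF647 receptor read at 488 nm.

Edit the program to deliver 1 µM BINA, or load a stock one tenth as strong and retain the dispensing volume, which also keeps the solvent constant. Blue excitation brings out fluorescent background from BINA at a dose that is acceptable in green light. Since only treated rows receive it, the resulting loss of bursts and shift in apparent FRET can pass for a drug effect.

At 1 µM, individual transits remain detectable, and wells with saturating glutamate still reach full reorientation. Do not assume that the two doses are equivalent at lower glutamate concentrations. Test this by comparing active fractions with the AF546 sensor.

Reserve protein-free wells for every ligand condition. Support for the background effect is a qualitative observation on a single instrument, so these wells establish its size on yours. Their count rates should fall well below the search threshold, about 6 kHz for a 0.16 ms interphoton limit. Finally, apply the matching blank to each channel: corrected counts = raw counts − background rate × burst duration. This correction cannot retrieve undetected molecules, so the dose reduction comes first.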